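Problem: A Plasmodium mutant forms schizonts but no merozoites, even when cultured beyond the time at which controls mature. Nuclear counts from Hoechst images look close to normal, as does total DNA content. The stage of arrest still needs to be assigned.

Likely cause: Separate DNA spots appear when chromosomes segregate, even while they share a nuclear envelope. Counting spots as nuclei can therefore conceal failure of the last division, which accompanies segmentation.

Action: Tally Hoechst foci and Giemsa nuclei separately at the same late time point. Use matching bins and compare each tally with its control.

Interpretation: Abundant foci with few Giemsa nuclei suggest failed final division. Normal counts in both suggest a defect confined to segmentation.

Caution: This comparison is little tested, and Giemsa can merge neighbouring nuclei. Verify either conclusion with envelope imaging.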